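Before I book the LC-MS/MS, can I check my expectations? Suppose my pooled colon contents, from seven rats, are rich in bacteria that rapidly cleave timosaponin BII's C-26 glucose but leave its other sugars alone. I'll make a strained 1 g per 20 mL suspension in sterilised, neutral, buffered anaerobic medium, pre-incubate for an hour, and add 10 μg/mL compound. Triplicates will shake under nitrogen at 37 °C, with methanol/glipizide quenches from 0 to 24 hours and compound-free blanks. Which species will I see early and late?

Let's follow one BII molecule into the tube. It meets bacteria that have had an hour to recover in warm, anaerobic medium, and soon loses its C-26 glucose. The freed hydroxyl sits close to the C-22 hemiketal, so it closes the spiroketal ring with loss of water. With its C-3 disaccharide intact, our molecule is now timosaponin AIII.

Could the medium do this alone? Glycoside hydrolysis generally needs an enzyme or acid and heat. At neutral pH and 37 °C, it should be negligible beside rapid bacterial cleavage. Compound-free blanks don't test that, but a spiked sterile tube would confirm it.

Next our molecule waits, perhaps sticking to debris, since AIII is poorly water-soluble. We should therefore quench the whole suspension before spinning. Methanol can also convert some remaining BII to its 22-O-methyl form, 14 Da heavier, but prompt, cold handling should keep that minor.

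So we expect mostly BII (about 920.5 Da) at time zero, falling rapidly as AIII (about 740.4 Da) rises. The open intermediate (about 758.4 Da) should be minor or undetectable. Late samples should contain mainly AIII, at up to roughly 8 μg/mL. Since these bacteria spare the other sugars, we expect little or no timosaponin AI or sarsasapogenin.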